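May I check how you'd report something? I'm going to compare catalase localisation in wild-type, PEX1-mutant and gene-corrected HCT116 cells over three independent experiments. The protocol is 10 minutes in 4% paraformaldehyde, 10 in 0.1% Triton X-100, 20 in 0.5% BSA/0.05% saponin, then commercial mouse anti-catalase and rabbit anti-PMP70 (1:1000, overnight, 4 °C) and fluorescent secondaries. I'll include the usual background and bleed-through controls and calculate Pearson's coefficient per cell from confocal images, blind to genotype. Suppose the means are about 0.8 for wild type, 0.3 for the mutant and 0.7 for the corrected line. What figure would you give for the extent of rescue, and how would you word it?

The mutation lowers the coefficient by 0.5, and correction recovers 0.4, giving (0.7 − 0.3)/(0.8 − 0.3) = 80%. Dividing 0.7 by 0.8 would wrongly credit the correction with overlap already present in the mutant.

One possible concern is PMP70 staining outside peroxisomes, which secondary-only controls would not detect. To create this recovery, however, it would have to be substantial, overlap with catalase and differ between closely related lines. PMP70 is a well-established membrane marker that persists on import-defective peroxisomes, and the wild-type value of 0.8 argues that both antibodies report the expected compartment. It also argues against poor antibody access, which Triton should provide in any case.

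The other consideration is scale. Pearson's coefficient responds to peroxisome abundance and cytosolic signal, and is not proportional to the fraction of catalase imported. This limits the wording to colocalisation, but does not undermine such a large shift towards wild type.

The figure to report is therefore about 80%. Suitable wording would be: "Gene correction increased catalase–PMP70 colocalisation from a mean Pearson's coefficient of 0.3 to 0.7, compared with 0.8 in wild-type cells. This represents recovery of approximately 80% of the colocalisation deficit, consistent with substantial restoration of peroxisomal catalase import." The percentage should be calculated within each of the three experiments and reported with its spread.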